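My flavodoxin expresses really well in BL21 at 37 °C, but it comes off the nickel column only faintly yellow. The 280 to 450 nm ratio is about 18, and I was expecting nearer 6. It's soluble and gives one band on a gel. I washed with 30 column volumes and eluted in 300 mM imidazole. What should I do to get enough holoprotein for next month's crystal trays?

You have roughly one-third holoprotein, probably because expression outran the FMN supply and the long wash stripped more. Reconstitute what you have.

- Add a fivefold molar excess of FMN and leave it overnight at 4 °C in the dark.
- Remove free flavin and imidazole by gel filtration, then recheck the ratio.
- If it stays above about 7, separate holo from apo on a Q column with a shallow NaCl gradient. This also removes nucleic acid, worth suspecting if A260 exceeds A280.

If little FMN binds, the apoprotein may be misfolded. Refold it from 6 M urea by dialysis with FMN and DTT present.

Next time, express overnight at 18 to 20 °C, add 100 µM FMN at lysis and wash with 10 column volumes.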